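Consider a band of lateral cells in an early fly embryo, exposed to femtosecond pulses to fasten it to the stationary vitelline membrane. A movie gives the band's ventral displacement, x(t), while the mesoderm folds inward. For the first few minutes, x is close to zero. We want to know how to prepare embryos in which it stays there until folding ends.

Let F(t) be the pull and S the bond strength. Schematically, x stays near zero until F exceeds S. Initially even untreated flanks barely move, so early stillness cannot establish S. Bonding presumably requires fusing tissue to membrane, so S should be greatest with the focus at their interface. Experience agrees, although no quantitative curve exists: interface anchors outlast invagination, while those focused 2–5 μm deeper resist, detach and let movement resume. Hence focus on the interface, measure x throughout, and assume x = 0 only until any observed release.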